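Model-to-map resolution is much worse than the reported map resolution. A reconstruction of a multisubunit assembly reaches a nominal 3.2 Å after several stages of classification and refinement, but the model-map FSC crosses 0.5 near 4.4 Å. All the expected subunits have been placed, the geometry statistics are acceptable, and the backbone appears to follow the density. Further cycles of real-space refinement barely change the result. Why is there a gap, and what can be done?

The likeliest explanation is that 3.2 Å overstates the quality of much of the map. Model-map FSC at 0.5 should normally land within a few tenths of an ångström of half-map FSC at 0.143. Repeated classification, tight masks or duplicate particles can inflate the latter, and a rigid core can hide poorly resolved subunits.

Recalculate both curves with the same generous soft mask, using noise substitution for the half-maps, and estimate local resolution. At 3.2 Å, strands should separate and bulky side chains should be clear. If even the core lacks these features, remove duplicates and refine afresh with a new half-set split and a reference filtered to 30 Å. Check directional FSC for preferred orientation too. If only the periphery is poor, use focused refinement.

If the map really looks like 3.2 Å, check the pixel size, since a 1 to 2% error matters across a large assembly. Fit a known crystal structure while varying the voxel size. Then use per-chain correlations to find misplaced domains or register errors, rebuild those in ISOLDE or Coot, and refine atomic B-factors. Substantial unmodeled density also lowers the curve.

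More real-space cycles won't fix these problems. If the gap remains, report both values with the local resolution range, and model only the detail you can see.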